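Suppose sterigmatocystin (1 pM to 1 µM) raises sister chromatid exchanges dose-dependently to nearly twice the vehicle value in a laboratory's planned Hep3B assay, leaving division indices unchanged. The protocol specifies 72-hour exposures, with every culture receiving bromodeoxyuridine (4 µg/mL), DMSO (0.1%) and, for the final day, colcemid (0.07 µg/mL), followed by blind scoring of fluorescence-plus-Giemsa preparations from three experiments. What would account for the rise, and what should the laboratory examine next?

An exchange begins when a replication-associated lesion is repaired by recombination with the sister chromatid. Sterigmatocystin offers a direct route to such lesions. Some stays bound to serum or plastic, and some is detoxified, but cytochrome P450 enzymes can convert part of what enters the cell into an epoxide that binds guanine. Hep3B cells have modest P450 activity, and excision repair removes some adducts before replication. These losses would weaken a response rather than create one.

Exchanges could also come from the other additions. DMSO might alter the baseline or cell division over 72 hours, but 0.1% is normally well tolerated and is identical in every culture, so it cannot generate a near doubling that follows dose. Bromodeoxyuridine induces some exchanges itself, but it too is constant, and unchanged division indices give no reason to suspect very different incorporation.

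To be counted, an exchange must then reach a metaphase that has undergone two rounds of labelling. Colcemid collects cells entering mitosis between about 48 and 72 hours, and the staining pattern identifies the second divisions. Dead or arrested cells are left behind, which could bias the sample. However, unchanged division indices argue against much differential selection, and losing the most damaged cells would tend to understate the effect.

The rise is therefore best explained by genuine genotoxicity at concentrations that do not measurably slow division, most likely through metabolic activation, DNA adducts and recombinational repair. The laboratory should next test whether P450 inhibition suppresses the rise, and look for adducts or damage responses such as γH2AX and RAD51 foci. Because exchanges are usually error-free, micronucleus or chromosome aberration assays should follow to establish whether lasting damage results. The overall trend does not itself establish an effect at 1 pM, which needs its own comparison with vehicle.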